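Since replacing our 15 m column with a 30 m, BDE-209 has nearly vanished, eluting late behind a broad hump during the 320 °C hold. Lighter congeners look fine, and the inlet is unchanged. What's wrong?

BDE-209 is almost certainly decomposing on the column. The extra length keeps it at 320 °C much longer, and its debromination products form the hump. Finding nona- and octabrominated ions there would confirm it.

Go back to a 10 to 15 m, 0.25 mm column with a 0.1 µm low-polarity film, finishing around 300 °C. Check the new column's film too, since a thicker one adds retention. If you need 30 m for the lighter congeners, run BDE-209 separately.

Meanwhile, raise the carrier flow as far as your detector allows. If losses persist with short retention, suspect active sites and trim the front or use a column sold for PBDEs. Carbon-13 labelled BDE-209 corrects for moderate losses, but won't rescue a vanishing peak.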